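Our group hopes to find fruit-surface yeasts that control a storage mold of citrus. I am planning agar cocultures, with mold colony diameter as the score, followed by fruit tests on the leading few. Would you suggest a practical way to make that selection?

Give the mold a chance to recover before discarding any yeast. Against the ash dieback fungus, diameter rankings miss most yeasts that prevent regrowth, and I would check for the same gap here.

Set up triplicates with two or more mold strains, since susceptibility may differ. Include mold alone and an inactive yeast as your baseline neighbor. Before controls fill the dish, calculate 100 × (control diameter − coculture diameter)/control diameter.

Next, put equal plugs from all mold colonies on fresh agar. Score growth as a percentage of untreated plugs before those reach the rim, keep blanks for two weeks, and note yeast outgrowth.

I would suspect late lysis behind a blank from a sizeable colony, but growth from washed, yeast-free mycelium would turn me toward carryover. Run that check before claiming a kill.

Normal recovery throughout, or confirmed killing that follows inhibition, would persuade me to rank simply on inhibition above baseline. Failing either, verify identity and safety, and take both killers and reversible inhibitors into your fruit tests.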